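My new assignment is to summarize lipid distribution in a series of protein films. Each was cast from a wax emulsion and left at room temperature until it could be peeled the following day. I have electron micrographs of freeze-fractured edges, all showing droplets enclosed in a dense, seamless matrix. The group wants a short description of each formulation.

Overnight drying is the detail that matters, because it gave the wax hours to move. Some could have accumulated at either face, including the bottom, without leaving a boundary in the relief that SEM records.

I will therefore repeat the casting with Sudan III dissolved in the wax, search cross-sections for colored bands under the light microscope at about 200×, and examine top and bottom separately by SEM. I will write "dispersed" only where color spans the thickness and both surfaces support it. Banded films go down as partly stratified.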